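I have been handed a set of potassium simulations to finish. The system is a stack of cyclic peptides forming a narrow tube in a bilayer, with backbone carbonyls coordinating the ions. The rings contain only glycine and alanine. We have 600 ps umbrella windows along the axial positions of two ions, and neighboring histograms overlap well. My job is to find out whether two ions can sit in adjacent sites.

The usual approach biases only the ion positions, which can miss a slowly rotating side chain that reshapes the coordinating backbone. Short windows then hold unequilibrated rotamer mixtures, and each rotamer needs its own restrained map. Could that happen here? These rings contain only glycine and alanine, neither of which has χ1 rotamers, so there is nothing of that kind to restrain. I will run WHAM on the existing windows, compare early and late blocks for ordinary convergence, and look for a minimum with both sites filled.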